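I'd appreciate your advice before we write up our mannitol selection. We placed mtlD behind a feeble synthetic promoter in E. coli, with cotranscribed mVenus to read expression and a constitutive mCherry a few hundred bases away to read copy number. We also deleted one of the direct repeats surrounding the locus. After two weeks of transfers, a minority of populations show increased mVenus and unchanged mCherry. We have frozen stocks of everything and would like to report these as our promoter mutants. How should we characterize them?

Selection on mannitol rewards extra mtlD and gives no reward for extra mCherry. A duplication ending in the gap between them is therefore favored, and your deletion does not stop duplications that need no repeat. Duplications typically arise at 10^-6 to 10^-2 per cell per generation, against roughly 10^-10 for a given substitution, so even unusually rare ones can compete. They could account for most of your candidates, which makes step 2 the essential one.

1. Streak each candidate population and pick one bright colony and one resembling the ancestor. Keep unselected growth brief, because amplified arrays collapse quickly.
2. Measure mtlD itself by qPCR against a distant single-copy locus. Check that both efficiencies are near 100%. Calculate ΔΔCt as (mtlD Ct − reference Ct) in the clone minus the same quantity in the ancestor. Copy number is 2^(−ΔΔCt). Use several ancestral preparations to establish the single-copy range.
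3. Sequence the promoter in those very clones, including amplified ones, since both changes can occur together.
4. Read mVenus in clones and ancestor after a short period in nonselective medium, so that growth differences do not distort the comparison. Subtract background, calculate the fold increase, and divide by copy number. Extra copies with a result near one indicate amplification alone. A clearly larger result suggests an additional mutation.
5. Report single-copy clones with ancestral promoters as unassigned until you have searched further upstream and for trans-acting changes.
6. Rebuild candidate promoter mutations in the ancestor to show that they raise expression. Sequence amplification junctions, because qPCR and fluorescence only imply the boundaries.

Your candidates may still prove to be real promoter mutants. The balance depends on the starting promoter and the expression demanded, and the evidence comes from short-term evolution at one locus. To gauge your own system, measure growth on mannitol across induced mtlD levels. Early saturation means amplification alone may suffice and hold back promoter mutations, while higher demand permits both.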